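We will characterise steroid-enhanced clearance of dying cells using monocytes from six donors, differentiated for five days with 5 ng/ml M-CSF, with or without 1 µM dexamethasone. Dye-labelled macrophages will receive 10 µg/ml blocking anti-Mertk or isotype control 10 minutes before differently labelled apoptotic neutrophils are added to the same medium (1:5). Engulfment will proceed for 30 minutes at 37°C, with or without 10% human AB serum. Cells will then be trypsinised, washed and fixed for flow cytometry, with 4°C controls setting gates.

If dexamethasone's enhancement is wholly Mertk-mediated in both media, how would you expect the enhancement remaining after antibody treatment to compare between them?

Serum changes what the antibody has to compete with, because it supplies both protein S, which bridges apoptotic cells to Mertk, and soluble Mertk, which could absorb antibody. Either would need to defeat the block to leave extra enhancement in serum. At 10 µg/ml, the antibody is about 67 nM, while soluble Mertk in 10% serum is, roughly, a thousandfold lower or less. Free protein S is roughly 10–15 nM, but the antibody binds before the targets arrive and remains present throughout the short assay. An effective blocking antibody should therefore work in both media.

I would expect little or no enhancement to remain in either condition, with dexamethasone-treated macrophages falling to about the level of untreated macrophages given the same antibody. Serum may well increase the enhancement seen with the isotype control, making the absolute drop larger there, and Mertk-independent uptake may leave different baselines. The appropriate comparison is the dexamethasone-minus-untreated difference within each donor, medium and antibody condition, which should approach zero under blockade in both media.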